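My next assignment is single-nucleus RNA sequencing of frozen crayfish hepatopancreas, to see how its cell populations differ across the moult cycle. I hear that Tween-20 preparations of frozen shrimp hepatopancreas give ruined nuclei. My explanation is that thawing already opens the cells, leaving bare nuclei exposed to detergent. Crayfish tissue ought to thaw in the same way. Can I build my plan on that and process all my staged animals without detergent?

The usual first attempt would be a Tween-20 extraction, and for crayfish that is still a reasonable candidate. In frozen hepatopancreas from healthy adult Litopenaeus vannamei, mincing without detergent gives smooth nuclei, while bench experience with Tween-20 is poor. But those were separate preparations. My thawing explanation is only one possibility, alongside digestive enzymes, rough handling and poor samples. I can't build on it, especially in another species, but it is worth testing both preparations.

1. I'll make a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer is 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. Wash buffer is equal parts stock and nuclease-free water, with RNase inhibitor at 40 U/mL.

2. I'll take two weighed pieces of 10–50 mg from each of three spare crayfish. One gets plain mincing buffer and the other gets the same with 0.03% Tween-20. Everything else must match, or I won't know what made the difference.

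3. Each piece goes directly from dry ice into 1 mL of its buffer on ice. I'll mince with spring scissors for one minute, then pipette for 30 seconds with a P1000 and 30 seconds with a P200. These timings are workable in shrimp, though not necessarily the best.

4. I'll strain through 40 µm and then 20 µm, rinse the well and strainers with 1 mL mincing buffer, and add 3 mL wash.

5. After five minutes at 500 g and 4°C, I'll resuspend in 20 µL wash per milligram of starting tissue.

6. Using trypan blue, I'll count smooth, intact nuclei per milligram. Moderate debris need not block the chip.

7. I'll check RNA quality and sequence a small run, since good outlines can still precede a useless library.

I'll keep Tween-20 if it matches or beats the plain buffer, and drop it otherwise. The staged animals stay frozen until the pilot passes, and I'll save a piece of each for repeats.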